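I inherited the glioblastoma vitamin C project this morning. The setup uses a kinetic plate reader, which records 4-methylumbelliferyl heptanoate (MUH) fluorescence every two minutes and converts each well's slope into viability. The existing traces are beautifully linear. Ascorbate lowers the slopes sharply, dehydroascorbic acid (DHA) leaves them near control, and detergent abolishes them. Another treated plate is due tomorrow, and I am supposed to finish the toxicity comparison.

I need to fix tomorrow's plate straight after reading it and stain the same wells for protein with sulforhodamine B. DHA is my priority. A slope still measures total esterase activity, which can look normal with up to about half the cell material missing. Neither the detergent nor the ascorbate response excludes that.

The gap may not occur in our line, so I'll also count parallel wells and compare everything as percent of untreated. If protein and counts drop, I'll trust them. Until then, I can only write that MUH detected no change and may have missed an effect.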